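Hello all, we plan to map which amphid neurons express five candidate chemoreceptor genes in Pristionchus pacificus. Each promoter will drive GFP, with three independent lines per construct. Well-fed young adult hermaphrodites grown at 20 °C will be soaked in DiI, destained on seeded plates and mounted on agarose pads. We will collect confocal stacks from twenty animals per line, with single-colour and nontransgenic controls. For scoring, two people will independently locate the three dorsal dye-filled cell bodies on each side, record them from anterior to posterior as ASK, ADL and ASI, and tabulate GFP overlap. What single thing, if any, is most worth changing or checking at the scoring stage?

Your design already handles most of the usual scoring problems. Single-colour and nontransgenic controls cover bleed-through and autofluorescence, confocal stacks separate overlapping cell bodies, and three lines with twenty animals each should keep mosaicism from being mistaken for absent expression. Two independent scorers will also catch slips in judging overlap.

They will not catch an error in the naming rule, because both will apply it. The dorsal ASK, ADL, ASI trio is a landmark from C. elegans. P. pacificus has counterparts of these neurons, but dye uptake depends on the properties of their sensory endings and need not be conserved along with the cells. My recollection is that its filling pattern differs, and in particular that the ASI counterpart fills poorly or not at all, although I am not certain of that detail.

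If so, someone told to find three dorsal cells could recruit a neighbouring filled neuron and call it ASI, while real ASI expression would be scored as having no overlap. That error would repeat across animals and lines, so it would look like a reproducible result. Since the names of the neurons are your main output, it would go straight into the map.

The risk most worth addressing is therefore systematic misidentification, especially of ASI. Before scoring GFP, use your DiI-only stacks to match every filled cell to the P. pacificus amphid anatomy by position and process morphology, without assuming a trio. Build the scoring key from that, leaving any unresolved cells identified by position alone.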